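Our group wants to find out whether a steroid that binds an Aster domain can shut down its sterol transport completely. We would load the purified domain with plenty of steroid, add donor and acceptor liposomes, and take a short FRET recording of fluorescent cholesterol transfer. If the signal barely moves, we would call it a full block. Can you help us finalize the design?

A short recording could mistake a delay for a block. With steroids such as dehydroepiandrosterone, preloaded Aster domains show a dose-dependent wait and then pick up speed, leaving inhibition only partial.

Instead, give steroid and liposomes two minutes together before the protein arrives, which nearly eliminates the wait. Watch for ten minutes, continuing while anything is stalled or accelerating, and examine each curve from end to end. For undelayed curves, compute 1 − v(steroid)/v(vehicle) from starting slopes corrected for protein-free drift. Base your claim on that value, and drop the preloading step.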